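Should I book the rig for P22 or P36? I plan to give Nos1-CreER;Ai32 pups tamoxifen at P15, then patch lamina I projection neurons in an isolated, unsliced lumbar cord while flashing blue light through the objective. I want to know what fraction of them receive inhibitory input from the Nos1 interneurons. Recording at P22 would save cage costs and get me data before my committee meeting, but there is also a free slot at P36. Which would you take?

Take P36. One week after tamoxifen, these neurons can be visibly labelled yet answer a brief, modest flash with only a small depolarization and no spike. A connected projection neuron would then look unconnected, and your fraction would come out too low. Photocurrents are much larger at three weeks, probably because opsin keeps accumulating, although age may contribute.

Spend the first session on the Nos1 cells themselves, in the same preparation and with the light you will use for mapping. Count spikes during ten 5 ms pulses at each of 0.1, 2 and 10 Hz, then measure photocurrent at −70 mV with a 500 ms step. If currents are tiny and spikes absent, retest later or try more light. If only the faster rates fail, leave those rates out.

Once the cells fire reliably, test each projection neuron with ten 5 ms pulses at 0.1 Hz. Look for short, invariant latencies, and confirm apparently direct inputs in tetrodotoxin plus 4-aminopyridine. Show your committee the plan and book the later slot.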